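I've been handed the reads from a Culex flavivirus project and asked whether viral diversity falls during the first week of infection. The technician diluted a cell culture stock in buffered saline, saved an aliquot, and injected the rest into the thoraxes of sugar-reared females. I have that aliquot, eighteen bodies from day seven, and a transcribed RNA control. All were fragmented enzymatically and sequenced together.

Everything will be measured against the input, so I'll think about that sample first. I would distrust a baseline extracted from an artificial bloodmeal. RNA from blood can carry a batch-specific surplus of rare G>U calls, probably from oxidation, and I would compare all twelve substitution types between meals and bodies before believing a decline. This inoculum went from culture into saline, and the females ate sugar. No sample met blood, so that source of inflation is absent. The saved aliquot is the right baseline, and the ordinary comparison will do.

1. I'll trim adapters and poor bases, align everything to the inoculum consensus, and count overlapping mates only once.

2. I'll keep positions with adequate coverage across samples and downsample to a common depth, since deeper libraries reveal more rare variants. I'll also flag bodies with very little viral RNA, because extra reads cannot make up for scarce templates.

3. I'll estimate background error from the transcribed RNA and use it to choose one calling threshold. Then I'll call each sample separately, keeping low-frequency variants that clear it. G>U gets the same treatment as any other change.

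4. I'll calculate nucleotide diversity at each position as approximately 1 − Σp², where p is each allele's frequency. I'll average over all retained positions, including invariant ones, and record variant counts too.

5. I'll subtract the inoculum's diversity from each body's value and summarize those differences with a confidence interval, treating mosquitoes as the replicates. I'll note that the input was measured once.

6. I'll track which input variants persist and which variants are newly detected, since losses and gains can cancel in an average.

If the bodies come out consistently less diverse, I'll report a loss of diversity after injection. I'll make no claim about the midgut barrier, which the needle bypassed.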